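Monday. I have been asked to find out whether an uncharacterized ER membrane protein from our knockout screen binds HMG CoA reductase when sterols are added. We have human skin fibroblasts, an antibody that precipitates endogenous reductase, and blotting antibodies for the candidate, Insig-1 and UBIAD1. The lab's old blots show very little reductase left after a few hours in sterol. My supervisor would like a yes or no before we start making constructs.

My first impulse is to put MG-132 on every dish, but then I couldn't trust a no. The drug can preserve reductase and raise bound Insig-1 while lowering bound UBIAD1, a real partner. If our candidate behaves similarly, my controls would improve as my answer got worse. Treating the vehicle dishes too wouldn't fix that, because the sterol-induced difference could itself be suppressed.

So I need to harvest before too much bait has gone.

1. I'll deplete sterols for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. In that medium, I'll give vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C, with no proteasome inhibitor. I must leave out the extra mevalonate and geranylgeraniol used in degradation assays, since plentiful isoprenoids send UBIAD1 to the Golgi.
3. I'll lyse cold in 1% digitonin with protease inhibitors and precipitate reductase, saving some sterol-treated lysate for control IgG.
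4. I'll blot all four proteins, subtract background, and divide each partner by precipitated reductase. Both Insig-1 and UBIAD1 should rise with sterol before I interpret the candidate.

What if the bait is faint? Then I plate more cells. UBIAD1 stays bound while reductase is declining, so I can live with some loss.

With enough dishes, I'll add a second vehicle and sterol pair, pretreated for an hour with 10 µM MG-132. Some partners are easier to see that way. It would also let me check the drug effect myself, which matters because the evidence is slim and I don't know how many partners it affects. Isoprenoid made by the stabilized enzyme might be responsible, but that is unproven.

If I can manage only one pair, it stays drug-free. Any negative from inhibited cells alone gets repeated with and without the drug before I call it a no.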